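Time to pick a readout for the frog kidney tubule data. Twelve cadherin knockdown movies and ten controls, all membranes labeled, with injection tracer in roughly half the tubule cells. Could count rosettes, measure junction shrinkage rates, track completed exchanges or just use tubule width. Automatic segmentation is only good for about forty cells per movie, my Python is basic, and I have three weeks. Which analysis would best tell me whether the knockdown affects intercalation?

Track completed exchanges, since they measure intercalation directly. Rosettes and shrinking junctions may never resolve, and width has other causes.

1. In week one, correct about forty cells per movie in Tissue Analyzer, which needs no Python, matching stage, region and duration.
2. In week two, score with filenames and tracer hidden. Count new contacts lasting at least three frames, including resolved rosettes but excluding divisions. Mark stalled exchanges too.
3. In week three, compare exchanges per cell per hour in tracer-positive cells between groups, using one value per embryo. Tracer-negative cells provide a secondary comparison, although knockdown neighbors may affect them.
4. Compare completion by which cells carry tracer: those losing contact, gaining contact or surrounding them. Adhesion differences between neighbors might matter here, and pooling could hide that. With so few cells, treat this as exploratory.

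Try two control movies first. If exchanges are too rare, use junction shrinkage rates from the same outlines. Add tubule width as quick supporting evidence.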